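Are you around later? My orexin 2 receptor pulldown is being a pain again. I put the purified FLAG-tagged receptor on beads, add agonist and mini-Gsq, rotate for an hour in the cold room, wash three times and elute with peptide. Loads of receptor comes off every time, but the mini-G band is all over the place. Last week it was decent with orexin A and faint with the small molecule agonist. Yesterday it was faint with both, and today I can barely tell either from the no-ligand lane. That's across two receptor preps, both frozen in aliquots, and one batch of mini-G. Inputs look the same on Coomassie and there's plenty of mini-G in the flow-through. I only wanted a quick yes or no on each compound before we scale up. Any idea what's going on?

Most likely the complex is falling apart during the washes, so small timing differences decide how much mini-G survives. Keep agonist in every wash and the elution, at around 1 to 10 µM orexin A or a saturating concentration of the small molecule. Use two cold washes of under a minute each, with detergent and 1 to 5 mM magnesium throughout.

The steady decline also makes me suspect the mini-G, especially if it's been refrozen or kept in the fridge. Coomassie won't show lost activity, so thaw an untouched aliquot and spin it hard. Use fresh agonist too, in low-binding tubes, as orexin A sticks to plastic. Inactive receptor comes last with two preps, though both could dislike freezing.

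Next time, use orexin A to compare old and fresh mini-G, each with your usual washes and quick ones containing agonist, plus no-ligand controls. Rescue by the washes means dissociation, while rescue by the aliquot means mini-G. If neither helps, check both proteins by size exclusion and try unfrozen receptor in LMNG/CHS.

For your yes or no, the fallback is analytical size exclusion with agonist present, checking the receptor peak for mini-G on a gel. Don't drop the small molecule over a faint band, since it may just dissociate faster, and only count a negative when orexin A works in the same run.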